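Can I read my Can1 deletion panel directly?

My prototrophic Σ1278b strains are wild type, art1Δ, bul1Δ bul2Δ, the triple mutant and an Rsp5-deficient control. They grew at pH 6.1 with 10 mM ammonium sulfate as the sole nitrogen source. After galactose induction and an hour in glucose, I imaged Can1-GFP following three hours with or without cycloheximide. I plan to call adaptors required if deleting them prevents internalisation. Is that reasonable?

Which adaptors Can1 needs after cycloheximide depends on the growth medium. Limited evidence indicates that proline-grown cells bypass both Art1 and Bul1/2, so they need ammonium as the stimulus instead. Arginine, and possibly lysine or histidine, can also make the response look Art1-dependent. Your cells had only ammonium, so neither concern applies, and you can go ahead.

Divide each cell's mean membrane signal by its mean internal signal, and compare treated with untreated cells within each strain. A deletion that prevents the drop identifies a requirement, which here should be for Bul1/2.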